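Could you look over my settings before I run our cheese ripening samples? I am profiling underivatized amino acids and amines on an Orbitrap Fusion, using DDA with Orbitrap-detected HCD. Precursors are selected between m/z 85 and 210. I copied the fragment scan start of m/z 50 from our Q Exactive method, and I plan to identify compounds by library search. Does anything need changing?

Keep 50 and go ahead. A Fusion can lose sensitivity for fragments above about five times the first mass, which is why methods with precursors beyond 250 are better started near 85, with small fragments acquired separately. Your precursors stop at 210, so their fragments already fit. Moving to 85 would only cost you useful ions at 70, 72 and 84. Experience with that limit varies among labs, so look at your heaviest standard against its reference during routine quality control, then search the library as planned.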